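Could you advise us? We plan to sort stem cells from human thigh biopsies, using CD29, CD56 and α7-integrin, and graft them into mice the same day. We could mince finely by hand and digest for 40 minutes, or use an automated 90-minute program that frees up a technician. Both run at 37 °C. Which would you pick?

Either way, your cells are being worked on just before they must perform, and cells treat handling as a signal. Yeast carrying a force-sensitive adhesin come out of a single spin and resuspension stickier than they went in. For you, the likely signal is digestion, and the longer run could make good biopsies look like poor graft material.

In mouse muscle stem cells, digestion activates p38 and JNK, cutting survival and engraftment. The human evidence is encouraging but thin. I'd take the manual route, ice the released cells halfway, and add 10 µM SB202190 plus 2.5 µM SP600125 through sorting, with a tenth as much at harvest and in washes. Split your first biopsy against DMSO alone, and look for better viability and yield per gram.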